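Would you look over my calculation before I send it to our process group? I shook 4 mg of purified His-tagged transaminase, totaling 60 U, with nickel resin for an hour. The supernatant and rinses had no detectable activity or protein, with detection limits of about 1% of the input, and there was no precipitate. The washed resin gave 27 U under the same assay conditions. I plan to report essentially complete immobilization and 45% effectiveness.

Your calculation holds. Activity loss overstates binding when shaking with a carrier leaves inactivated enzyme dissolved in the liquid. That enzyme would still register as protein, and your supernatant and rinses contain none that you can detect. With no precipitate either, essentially all of it is on the resin.

Go ahead with the usual formulas. Yield is (60 − 0)/60, or about 100%, and effectiveness is 27/(60 − 0), or 45%. Include the detection limits and assay conditions, and send the report.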